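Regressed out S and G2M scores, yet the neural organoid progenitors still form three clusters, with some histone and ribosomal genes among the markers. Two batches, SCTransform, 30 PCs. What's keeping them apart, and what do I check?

My best bet is residual cell-cycle signal, with depth or batch contributing. Regression removes only the linear effect of two scores, and Seurat's lists omit the replication-dependent histones that rise sharply in S phase. Ribosomal markers more often track library complexity or cell quality. Real progenitor differences are also possible, so judge by the remaining markers.

The quickest check is to tabulate clusters against phase and batch, then plot UMIs, detected genes, and histone, ribosomal and mitochondrial percentages per cluster. Inspect MKI67, TOP2A and PCNA in the normalized RNA assay. Default scoring can label S-phase cells G1 or G2/M. How often it does so in organoids is uncertain, so check the labels against these genes and the histones before ruling out the cycle.

If clusters follow phase or histone content, confirm that you scored normalized data, passed both scores to vars.to.regress in SCTransform, and reran PCA, neighbors and clustering on that assay. Then remove histone, ribosomal protein and cell-cycle genes from the variable features and repeat. This often works better than adding regressors. The PC loadings will show whether those genes still dominate.

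If they follow batch, run SCTransform per batch and integrate with Harmony or RPCA, provided batch isn't confounded with age or treatment. A cluster with few genes, high mitochondrial content and no specific markers should be filtered instead.

If all three occur in both batches with similar quality, look for biology. HOPX and PTPRZ1 suggest outer radial glia, EOMES marks intermediate progenitors, and FOXG1, EMX1, DLX2 and RSPO2 help separate regional identities. BNIP3, PGK1 and DDIT3 point to the hypoxic or stressed cells common in organoid cores, which I would label and analyze separately.

Finally, try 15 to 20 PCs and resolutions from 0.2 to 0.8, since clustering will divide even a smooth continuum. Keep clusters that persist across organoids with distinct identity markers. If only cycle and ribosomal genes separate them, merge them as progenitors and move on. For differentiation analyses, consider regressing S.Score minus G2M.Score instead, which preserves the distinction between cycling and postmitotic cells.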